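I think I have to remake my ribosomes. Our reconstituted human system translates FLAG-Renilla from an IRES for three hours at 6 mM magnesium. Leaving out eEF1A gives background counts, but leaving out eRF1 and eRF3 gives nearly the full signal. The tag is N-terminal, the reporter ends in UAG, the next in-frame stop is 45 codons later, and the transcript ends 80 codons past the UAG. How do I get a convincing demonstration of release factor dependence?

Keep your ribosomes for now. Even a clean mixture can stay bright, probably because a mismatched tRNA eventually reads the UAG and the elongated Renilla remains active. Your best evidence will be a change in length.

1. Repeat the three conditions, saving part of each for a FLAG Western. At 0.11 kDa per codon, you need to resolve additions of about 5 and 9 kDa.
2. Search the whole omission lane for those larger species. Some normal Renilla may remain.
3. Test them with RNase A. Resistance supports a longer polypeptide, and sensitivity indicates attached tRNA. Use a neutral-pH gel with a known stalled product for comparison.
4. Probe reaction-sized amounts of the ribosomes and other cell-derived stocks for eRF1 and eRF3, alongside standards down to 2% of the working amount. Let that decide whether to repurify.
5. Verify the upshift using an unrelated protein.

This behavior has not been consistent across labs, and your magnesium level may favor it, so treat it as a prediction for the blot to test.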